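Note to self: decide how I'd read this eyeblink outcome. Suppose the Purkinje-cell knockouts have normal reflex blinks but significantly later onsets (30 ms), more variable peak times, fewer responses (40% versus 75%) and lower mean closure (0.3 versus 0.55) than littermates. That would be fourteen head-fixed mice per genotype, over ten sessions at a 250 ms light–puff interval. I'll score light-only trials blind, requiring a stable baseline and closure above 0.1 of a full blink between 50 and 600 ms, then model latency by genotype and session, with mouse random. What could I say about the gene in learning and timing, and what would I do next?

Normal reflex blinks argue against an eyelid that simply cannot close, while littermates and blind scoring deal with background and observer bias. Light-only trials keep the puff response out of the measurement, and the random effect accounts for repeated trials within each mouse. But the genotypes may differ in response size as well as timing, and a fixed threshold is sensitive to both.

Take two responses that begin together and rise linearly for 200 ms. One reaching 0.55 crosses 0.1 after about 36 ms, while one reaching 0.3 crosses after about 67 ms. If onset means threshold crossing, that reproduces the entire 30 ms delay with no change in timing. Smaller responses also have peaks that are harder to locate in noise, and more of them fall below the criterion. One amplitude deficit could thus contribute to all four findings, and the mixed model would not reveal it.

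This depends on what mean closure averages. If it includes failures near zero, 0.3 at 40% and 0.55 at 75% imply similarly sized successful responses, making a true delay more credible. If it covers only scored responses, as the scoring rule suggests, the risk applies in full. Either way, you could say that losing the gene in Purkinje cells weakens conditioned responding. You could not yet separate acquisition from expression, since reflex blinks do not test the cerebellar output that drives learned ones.

There is also the question of what else the scoring rule lets in. A stable baseline does not prevent a chance twitch later in the trial, and it need only exceed 0.1 to count. Suppose, for illustration, that this happens on a tenth of trials lacking a learned response. Twitches would then supply about 17% of knockout detections but only 4% of littermate detections. Falling anywhere from 50 to 600 ms, they would widen the spread of peaks and pull mean onset towards the middle of the window. Weak learning could thus pass for poor timing, although these summaries cannot say whether it has.

Before running more mice, I would reanalyse onset and peak time with each trial's amplitude added to the model. I would plot amplitude against latency to check that the genotypes overlap in size, and compare per-mouse peak variability again using a higher cutoff, set blind above any cloud of small, scattered movements. Unless the differences survive among large responses of comparable size, the claim stays at weaker conditioned responding, with timing unresolved.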